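Dark clumps can appear in virus-infected bacterial cultures even when the cells cannot make biofilm matrix. Imaging software scores them as biofilm anyway. Growing a matrix-free strain with the virus shows what these false positives look like.

In fluorescent gels, droplets stranded within pores are taken for walls, making the pores measure too small. Following them in three dimensions shows that they connect to nothing. In each case, an outline needs independent evidence before it earns a name.

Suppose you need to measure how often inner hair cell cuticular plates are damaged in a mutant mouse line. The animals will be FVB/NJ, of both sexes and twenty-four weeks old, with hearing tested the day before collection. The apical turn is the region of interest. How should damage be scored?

Simply counting bulges would invite another mistaken identity. The counterpart of the clump or droplet is the healthy FVB/NJ plate, which can be enlarged and knobbed from about four months despite good hearing. This change, unexplained and known from one colony, would exaggerate damage. As with the cultures, a control reveals the mimic, and as with the gels, another view identifies it.

1. Collect twenty-four-week wild types of the same background.
2. Image matching positions by scanning EM at one angle, recording area and knobs separately.
3. Set criteria from these controls. Criteria that flag many of them are probably detecting age.
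4. Resolve uncertain bulges by transmission EM of radial sections, scoring uniformly dense plates as normal and discontinuous or displaced ones as damaged.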